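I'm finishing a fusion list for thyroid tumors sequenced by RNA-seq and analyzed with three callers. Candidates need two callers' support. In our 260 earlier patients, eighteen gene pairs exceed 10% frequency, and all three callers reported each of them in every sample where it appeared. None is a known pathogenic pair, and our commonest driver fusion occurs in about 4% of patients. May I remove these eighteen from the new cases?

Yes, remove them. A frequency cutoff becomes unsafe when one caller's stray reports inflate the count for a fusion that is really uncommon. Your eighteen pairs had support from all three callers wherever they appeared, so recounting by agreement would give exactly the same frequencies. Your cutoff also leaves ample room above your commonest driver. Match the pairs using consistent gene names in either order, log the removals, and continue with your normal read-support, read-through and positive control checks on what remains.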